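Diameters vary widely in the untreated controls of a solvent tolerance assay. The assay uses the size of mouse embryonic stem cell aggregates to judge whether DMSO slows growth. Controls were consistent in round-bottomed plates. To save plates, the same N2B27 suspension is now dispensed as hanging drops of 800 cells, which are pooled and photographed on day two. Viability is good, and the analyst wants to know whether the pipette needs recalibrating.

Suspect the change of vessel first. In N2B27, these cells coalesce in a round-bottomed well, but a hanging drop typically yields several unequal aggregates, even with accurate pipetting. Diameter then reflects how the cells were shared out as well as how they grew.

Return to non-adherent, round-bottomed plates, confirm one aggregate per well at 48 hours, and measure each in place. Do not tighten the existing data by deleting small aggregates, which exaggerates size and uniformity. Support for this explanation is limited, so check it by counting aggregates in about ten intact drops.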